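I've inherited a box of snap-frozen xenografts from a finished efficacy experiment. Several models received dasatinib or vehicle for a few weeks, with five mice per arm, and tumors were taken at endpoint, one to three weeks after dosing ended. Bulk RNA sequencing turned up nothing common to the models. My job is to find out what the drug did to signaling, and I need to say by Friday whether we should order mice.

Tumors dosed with dasatinib for weeks can stay underphosphorylated at its targets for another one to three weeks. Writing off this box because the drug leaves plasma within hours would be premature. Neither the RNA result nor continued growth excludes that footprint, so I'll profile these first and expect decreases.

I'll label peptides with isobaric tags and enrich by phosphotyrosine antibody, then metal affinity. Loading corrections must come from supernatant channel medians, since centering the phosphopeptides could remove a widespread drop. Within each model I'll take log2(treated / vehicle mean), then test across models with Benjamini–Hochberg correction and check that directions agree.

I'd be convinced by Src family kinases falling together with substrates such as CDCP1 and tensin, plus DDR1 and ephrin receptors, provided tumor size, protein abundance and immune content don't explain it.

Support for this persistence is limited to one regimen, so I'll plot my effects against days off drug. Separating retained drug from altered tissue would take tumor drug measurements and timed harvests. The mouse order can wait.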